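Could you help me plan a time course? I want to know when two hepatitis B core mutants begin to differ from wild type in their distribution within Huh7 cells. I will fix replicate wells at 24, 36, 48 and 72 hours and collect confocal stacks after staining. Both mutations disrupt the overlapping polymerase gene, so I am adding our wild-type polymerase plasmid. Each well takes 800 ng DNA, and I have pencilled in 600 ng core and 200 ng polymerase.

Change the mix to 700 ng core plasmid and 100 ng polymerase for wild type and both mutants. Polymerase supplied from a second plasmid tends to keep core cytoplasmic, so your 1:3 mix could blunt a nuclear phenotype and make it seem to start later or never appear. Aim below 1:5. At ratio r and total mass T, polymerase mass is T × r/(1 + r), giving you a ceiling of about 133 ng.

1. Pilot the polymerase dose. Give a mutant known to accumulate in nuclei 0, 25, 50 or 100 ng, with core fixed at 700 ng and empty vector making up the total. Favor the lower doses if nuclear staining declines. There is no published dose-response curve behind the 1:5 guide, and a strong promoter may call for less.

2. Map wild type at all four times and a few core doses. It can be substantially nuclear during the first two days or at low doses, then turn cytoplasmic as it accumulates. One late control therefore cannot serve the whole series.

3. Run each mutant beside wild type with the same dose, harvest time and antibody. Blot parallel wells for core, since slower accumulation could pass for altered trafficking.

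4. Include a series without polymerase and, if you have one, a series with a core-deficient helper as another source. Expect the most nuclear signal without any helper. Trust differences that point the same way across conditions, even when the percentages vary.

5. Code the samples and sort about 500 core-positive cells from each into mainly nuclear, mainly cytoplasmic or mixed. Do three independent experiments.

6. Confirm shifts by fractionation and Western blotting, allowing that this may be less sensitive. Describe a mutant as cytoplasmic at a given time only if the polymerase-free wells agree.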